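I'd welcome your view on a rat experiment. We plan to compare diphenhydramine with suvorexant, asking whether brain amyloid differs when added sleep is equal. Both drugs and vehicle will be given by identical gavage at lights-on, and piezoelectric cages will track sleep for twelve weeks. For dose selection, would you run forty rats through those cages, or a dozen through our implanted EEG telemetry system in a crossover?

Most people would ask about gavage disturbing sleep, but all your groups get the same handling. My concern is that you could be calibrating two different treatments against outward signs that one may produce on its own. An index can't tell why its ingredients are present, so it overcredits that treatment. Ecologists see this when they map rarity by range size: species that have barely been surveyed seem to have minute ranges, and their collecting sites turn into spurious hotspots.

Just as few records needn't mean a rare species, a motionless rat with regular breathing needn't be asleep. Diphenhydramine is a sedating antihistamine, so I suspect that group would reach your target on less real sleep. Should suvorexant lower amyloid more, you might claim a special drug action for an ordinary benefit of longer sleep.

Use the telemetry. In mice, piezo overshoots by different amounts under different drugs, notably under doxepin, probably because of wakeful sedation. I can't give you a size for your drugs in rats, but forty animals would only measure any false match more precisely. Equal piezo gains can't eliminate duration as the cause.

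Record EEG with EMG under vehicle and both drugs, dosing at lights-on with washouts and balanced order. Collect piezo data simultaneously if you can, to learn each treatment's error by day and by night. Accept a pair of doses only when the confidence intervals for total and NREM sleep exclude a difference that would be a sizeable part of the gain.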